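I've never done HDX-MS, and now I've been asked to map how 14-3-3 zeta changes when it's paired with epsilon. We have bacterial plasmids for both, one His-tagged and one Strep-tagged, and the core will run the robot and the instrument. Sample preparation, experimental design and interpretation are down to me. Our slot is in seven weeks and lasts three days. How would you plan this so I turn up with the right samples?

Compare zeta homodimer with zeta/epsilon heterodimer, since zeta alone is already dimeric. Co-express using compatible plasmids, then purify by nickel, Strep-Tactin and gel filtration. Failing that, mix the proteins, allow exchange and purify likewise. Use identically tagged zeta throughout. Any zeta homodimer surviving both resins will co-elute and dilute your differences, so check fractions by native MS before pooling, even if a gel shows both chains. If needed, recapture through epsilon's tag.

By week four, aim for 300 µL of each at 20 to 40 µM zeta in one batch of 20 mM HEPES, 150 mM NaCl, pH 7.5. Subunits can also reshuffle, so freeze aliquots promptly and repeat the native MS after a mock autosampler wait.

Request peptide mapping by week five, aiming for 90% coverage. Run interleaved triplicates at 10, 100, 1,000 and 10,000 seconds, plus undeuterated and maximally deuterated controls, keeping day three for repeats.

When interpreting, exclude peptides shared by both isoforms, and remember that protection can reflect either contact or indirect stabilisation.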